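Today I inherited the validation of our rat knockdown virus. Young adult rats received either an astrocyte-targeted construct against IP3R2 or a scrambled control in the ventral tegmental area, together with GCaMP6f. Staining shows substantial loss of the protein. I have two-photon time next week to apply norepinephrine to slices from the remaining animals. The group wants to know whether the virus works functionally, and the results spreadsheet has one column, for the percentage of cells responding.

The injection site matters here. In the mouse ventral tegmental area, even complete IP3R2 deletion can leave most astrocyte somata responsive, with a low plateau around a third the height of normal oscillations. A good virus could therefore look useless in that spreadsheet. The evidence is narrow and may not extend to rats, so I need to measure what remains.

My scrambled controls come first. Although 10 μM norepinephrine can activate almost every wild-type mouse soma, labs get conflicting results for unexplained reasons, sometimes with nothing evident at 40 μM. If my controls stay flat, I will check the method on hippocampal astrocytes expressing the indicator and withhold judgment on the virus.

Once the controls respond, I will work through these steps.

1. I will choose expressing, SR101-positive somata at 820 nm, where GCaMP6f fluorescence is independent of calcium, to avoid favoring active cells.
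2. At 920 nm, I will collect three baselines and a three-minute application of 10 μM norepinephrine in TTX.
3. I will compute (F − F0)/F0 with F0 taken before the drug, since a sliding estimate would climb with a plateau and hide it.
4. I will mark onset where the whole-field signal passes its baseline mean plus two standard deviations, then analyze the following minute, checking whether activity fades afterward in rats.
5. I will score somata as responders above their baseline mean plus four standard deviations.
6. I will compare maximum amplitude and area under the curve as ratios to control, and display the traces. I will skip peak frequency, because plateaus lack separable peaks.

The last step carries the verdict, so I am adding columns for it. Smaller, flatter responses would support a functional knockdown even if the percentage responding hardly moves.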